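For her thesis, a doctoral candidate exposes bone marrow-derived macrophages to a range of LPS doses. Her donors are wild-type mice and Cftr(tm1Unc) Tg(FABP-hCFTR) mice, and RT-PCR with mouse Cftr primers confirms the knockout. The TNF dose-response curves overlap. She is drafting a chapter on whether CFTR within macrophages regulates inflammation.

Question 1. What can the chapter claim?

It can report similar TNF responses in cells lacking mouse Cftr but probably expressing human CFTR. The strain's intestinal rescue transgene is also active in macrophages, where mouse-specific primers miss it. The curves therefore cannot show that CFTR is dispensable. Rescue is a plausible explanation, though it remains unconfirmed.

Question 2. What should her expression check have included?

Alongside the assay for the disrupted mouse region, she needed one detecting human CFTR, both on DNase-treated macrophage RNA. Wild-type macrophages and CFTR-expressing human epithelial cells provide positive controls, and reactions without reverse transcriptase expose DNA contamination. An antibody recognizing both species extends the check to protein.

Question 3. Should she buy new breeders and try again?

She should change the model, because this expression is not confined to one colony. She needs Cftr-null mice without the transgene and wild-type littermates. If obstruction rules those out, she can use LysM-Cre deletion with Cre-matched controls and measured deletion efficiency. Once the macrophages are verified as deficient, she can repeat the curves.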